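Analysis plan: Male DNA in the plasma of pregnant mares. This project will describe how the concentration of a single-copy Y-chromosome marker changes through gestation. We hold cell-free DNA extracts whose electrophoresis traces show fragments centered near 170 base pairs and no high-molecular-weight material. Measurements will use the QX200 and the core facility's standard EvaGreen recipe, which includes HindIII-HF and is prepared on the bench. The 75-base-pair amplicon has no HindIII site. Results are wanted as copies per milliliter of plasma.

The facility's room-temperature setup will be used unchanged. Such a setup can undercount supercoiled plasmids or long tandem arrays, because HindIII-HF may scarcely cut in this mix without warming. These extracts consist of short linear fragments, each carrying at most one target. Their counts do not depend on the enzyme, so no digestion check or 37 °C step is needed.

1. Record the plasma volume extracted, the elution volume and the template volume for each sample, since all three enter the final calculation.
2. Establish the limit of blank for the supermix lot in use. Run about 60 blanks containing background DNA from a mare that has never been pregnant, sort the results in ascending order, and take the value at rank 0.95n + 0.5, where n is the number of blanks. Recheck this value if the lot changes.
3. Run replicates of several low-concentration samples. Estimate the detection limit as the limit of blank plus 1.65 times their pooled standard deviation.
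4. Assemble study samples in triplicate and generate droplets straight away. Include male horse cell-free DNA and blanks on every plate, and distribute gestational stages across plates.
5. Cycle and read the plates, repeating wells with fewer than 10,000 droplets. Set thresholds using the controls.
6. Calculate copies per microliter of reaction as −ln(fraction of negative droplets) divided by the droplet volume in microliters.
7. Multiply by the reaction volume divided by the template volume to obtain the extract concentration. Then multiply by the elution volume in microliters and divide by the milliliters of plasma extracted.
8. Plot each mare's results against gestational age, with confidence intervals. Mark results at or below the limit of blank as not detected, and state the detection limit.

Values will be reported as amplifiable copies recovered per milliliter, with no adjustment for linked copies.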